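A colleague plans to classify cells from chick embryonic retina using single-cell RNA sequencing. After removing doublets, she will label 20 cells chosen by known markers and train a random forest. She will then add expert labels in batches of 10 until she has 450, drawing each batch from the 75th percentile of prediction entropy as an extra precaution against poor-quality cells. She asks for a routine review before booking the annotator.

She should replace the percentile cutoff with the 10 highest-entropy cells in every round. As written, the plan uses a rule that consistently trains a less accurate classifier than random sampling. Switching to the 25th percentile of maximum probability would leave her with the same problem. One untested possibility is that such a narrow slice gives up broad coverage while also missing the hardest distinctions.

Her doublet filter should stay, since that is the proper place to deal with contamination. She can also exclude individual picks that are independently verified as doublets or debris. High entropy alone does not verify either.

The marker-based start should stay too. She should select those 20 cells by cycling through the retinal types and taking the highest remaining mean marker expression each time. The forest should use the first 20 principal components of centered, scaled log expression and be refitted after every batch.

So amended, the procedure consistently outperforms random selection for cleaned data and this number of reliable labels. She should change the selection rule and book the annotator.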